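A part can receive credit for the work of the whole when the control takes the whole away.

In a rodent malaria parasite, candidate gene-activating domains are attached to a DNA-binding protein, TetR. A drug releases the fusion from DNA, and the lost reporter signal looks like the domain's contribution. But TetR alone can activate the reporter, for unknown reasons. Only the excess over TetR alone belongs to the domain.

**Exercise**

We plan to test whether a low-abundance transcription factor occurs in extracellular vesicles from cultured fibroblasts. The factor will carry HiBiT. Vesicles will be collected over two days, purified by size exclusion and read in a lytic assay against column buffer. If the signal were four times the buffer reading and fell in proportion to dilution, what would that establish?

**Solution**

Buffer removes the carrier along with the part being tested, leaving their contributions inseparable. The vesicle stands where TetR stood, and the tag where the domain stood. Any light due to vesicle material would exaggerate the factor's abundance or invent its presence. Proportional dilution cannot help, since both contributions would fall together.

The result would establish only that the preparation gives signal. Untagged MMLV/VSV-G virus-like particles give lytic HiBiT signal that buffer and untransfected conditioned medium miss. The suggested cause involves their viral proteins, so vesicles may behave differently, and need their own check.

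Purify about three independent batches from cells expressing the untagged factor, match vesicle counts, and read them on the same plate. If vesicles contribute nothing, these should read like buffer. Report the factor as detected only if its excess over the untagged batches is greater than three of their standard deviations.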